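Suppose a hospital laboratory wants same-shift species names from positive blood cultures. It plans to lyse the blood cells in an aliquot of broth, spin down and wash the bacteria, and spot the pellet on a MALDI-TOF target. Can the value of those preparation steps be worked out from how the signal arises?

A hasty verdict that removing blood is needless would spoil these identifications. That reasoning belongs to nanopore sequencing, where positive broth already gives mostly microbial DNA, perfect depletion adds only about 60%, and some depleting kits can ruin the extract.

Here the signal comes from proteins. Broth contains abundant haemoglobin and serum proteins, which compete with bacterial proteins for ionisation and add their own peaks. Removing them therefore makes the bacterial fingerprint readable. No DNA is purified and no flow cell is loaded. Lyse, spin, wash and spot as planned.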